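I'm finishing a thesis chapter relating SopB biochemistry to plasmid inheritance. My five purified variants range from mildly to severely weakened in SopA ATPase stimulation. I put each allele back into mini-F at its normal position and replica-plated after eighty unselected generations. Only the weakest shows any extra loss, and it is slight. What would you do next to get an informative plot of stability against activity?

Add a two-plasmid assay, since making SopB beside sopC can compress differences that would otherwise reach hundreds-fold. Merely switching to a constitutive promoter is unlikely to help.

1. Remove sopAB and any killing system from mini-F, retaining sopC.
2. Provide each operon on a compatible low-copy vector.
3. Run wild type and empty vector, adjusting expression until wild type stabilizes completely.
4. Selecting only for the vector, measure the mini-F-bearing fraction F across n generations. Loss equals 1 − (Fₙ/F₀)^(1/n).

Plot both layouts, as precedent is limited. The new one ranks alleles, while yours shows what the natural arrangement tolerates.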